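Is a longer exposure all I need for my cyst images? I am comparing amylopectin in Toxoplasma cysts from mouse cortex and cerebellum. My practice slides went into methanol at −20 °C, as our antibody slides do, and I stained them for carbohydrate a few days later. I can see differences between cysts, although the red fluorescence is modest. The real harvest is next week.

**Accepted answer:** Change the preservation before adjusting the camera. Your methanol routine tends to dull periodic acid–Schiff fluorescence even though relative differences stay visible, and a longer exposure raises background too. Next week, put the slides in 4% paraformaldehyde in phosphate-buffered saline (PBS) for half an hour, then leave them in PBS at 4 °C until staining. Wet storage suits amylopectin because, unlike soluble glycogen, it resists dissolving. How much brightness you will gain is not well measured, so image a spare slide prepared each way at identical settings, and never pool their intensities.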